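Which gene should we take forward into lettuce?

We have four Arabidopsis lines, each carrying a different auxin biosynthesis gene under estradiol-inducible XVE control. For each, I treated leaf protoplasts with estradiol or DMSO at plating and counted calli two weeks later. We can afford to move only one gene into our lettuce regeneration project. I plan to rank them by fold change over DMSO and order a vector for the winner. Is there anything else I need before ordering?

Best answer: That ranking could eliminate your best gene. XVE can leak enough to promote callus in DMSO, and estradiol may then overshoot the optimum, giving a useful gene a fold change below one.

Rerun with wild type alongside. At every dose, including zero, divide each line's calli per plated protoplast by the value for identically treated wild type. Include a mild dose, around 0.1 µM, and try induction just before the first divisions, which can outperform induction at plating. Choose by reproducible gain over wild type, confirmed in an independent line.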